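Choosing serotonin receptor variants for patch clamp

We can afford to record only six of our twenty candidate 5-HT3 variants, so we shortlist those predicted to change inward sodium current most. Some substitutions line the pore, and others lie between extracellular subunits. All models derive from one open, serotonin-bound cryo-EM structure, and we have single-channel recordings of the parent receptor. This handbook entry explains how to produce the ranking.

1. Relax the parent before building variants. Its extracellular side portals may be constricted despite the open pore. Freezing them can cut inward current severalfold and mask the effects of pore substitutions.
2. Release the backbone gradually, then run about four 1 µs replicates without voltage, weakly tethering serotonin. Short equilibration misses changes that take hundreds of nanoseconds.
3. Once domain RMSDs, hydration and opening radii plateau, pick two or more frames with wet pores and typical portals. Choose before calculating currents to avoid bias, and reject collapsed pores.
4. Restrain each backbone to its own frame at 5 kcal/mol/Å² so the field cannot deform it. Run at least three 150 ns replicates at 0, ±100 and ±250 mV, including a deposited-structure control.
5. Check inward and outward slopes separately against the recordings, because one can match while the other fails. Evidence for this procedure is limited, and outward conductance may overshoot.
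6. Build and simulate the variants from each selected frame, favoring those whose effects persist across frames.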